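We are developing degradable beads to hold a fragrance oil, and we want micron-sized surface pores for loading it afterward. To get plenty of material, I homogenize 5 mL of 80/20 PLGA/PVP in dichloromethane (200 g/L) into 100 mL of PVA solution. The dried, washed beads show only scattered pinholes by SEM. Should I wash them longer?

Pores in this blend are largest within a narrow oil-to-water range, about 2–2.5% v/v, and become small or absent from 3%. You are at 5%, so longer washing is unlikely to help.

Use 2 mL per 100 mL bath, and make more batches for quantity. Dropping below dichloromethane saturation, roughly 1–1.5%, goes too far, with submicron pores expected at 1%. Support for these limits is slim, so try 1.5, 2, 2.5 and 3 mL under otherwise identical conditions and choose by SEM of several beads from each.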